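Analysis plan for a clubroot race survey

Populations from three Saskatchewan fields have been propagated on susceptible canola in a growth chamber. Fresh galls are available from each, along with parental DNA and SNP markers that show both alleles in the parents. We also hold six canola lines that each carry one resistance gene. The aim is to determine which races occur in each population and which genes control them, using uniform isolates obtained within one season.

Each isolate will be founded from all the spores in one intact host cell, released enzymatically and washed free of loose spores. We will break ten cells per population separately onto susceptible seedlings and harvest after five weeks. Single spores would leave most pots uninfected. Whole cells usually establish and, despite holding thousands of spores, generally give nearly pure isolates.

Because support for this comes from one laboratory, every isolate must pass a purity check. After marker screening, we will sequence purified spores from parents and isolates to at least 40×. All samples will share filters requiring a depth of at least 10 and, for a mixed call, a minor-allele frequency of at least 5%. We will divide mixed SNPs by all called SNPs and accept about 1% or less. Failures will be re-isolated.

Accepted isolates will be scored individually on the six lines, since their races may differ from each other and from the parent's apparent race. We will report them as nearly pure rather than clonal, because rare genotypes can escape detection.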